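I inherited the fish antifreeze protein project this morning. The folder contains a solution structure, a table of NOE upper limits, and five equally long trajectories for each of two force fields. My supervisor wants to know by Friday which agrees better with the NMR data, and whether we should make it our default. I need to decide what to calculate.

The spectrometer saw all conformations together, so I should merge each set of five before judging it. I'll compute R = [mean(r^−p)]^(−1/p) over the merged frames, trying p = 3 and 6 since I don't know the tumbling time, and average max(0, R − limit) over every restraint. Then I'll look for one possibly misassigned residue behind the biggest violations.

Friday's answer can cover only this protein, because another might reverse the order. Choosing our default would take dozens, several potentially conflicting metrics, and a mixed model with protein random and force field fixed.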